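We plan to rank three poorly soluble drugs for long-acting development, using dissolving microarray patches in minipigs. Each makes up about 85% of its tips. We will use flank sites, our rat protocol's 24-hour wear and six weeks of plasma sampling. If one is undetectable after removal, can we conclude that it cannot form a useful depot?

Your cutoff comes from another species, and at a single cutoff, late looks just like never. In yeast that have stopped growing, a dye reaches the digestive compartment hours later than usual, for unknown reasons, so the normal wait catches it in transit.

Your drug may be caught in transit too, still attached to the backing, and you could discard a good candidate.

Tips this rich in poorly soluble drug can need days to dissolve in living minipigs, even when they work in rats. Establish wear time in the pigs before ranking anything. Compare 24 hours, 48 hours and a longer period, examining used patches and assaying their drug. Surviving tips call for longer wear, although shallow insertion looks similar, so image that if possible. Rank the drugs once tips are gone and residual drug has levelled off.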